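Dear student,

A microbiologist would naturally assume that dark patches in a biofilm assay are biofilm. Yet where viruses are bursting cells, mutants incapable of making matrix can form large clumps too, and counting every patch conceals their defect.

Botanists meet something similar when counting stained pollen as viable. Little stained blobs, probably escaped cytoplasm, accompany the grains of some genotypes and raise their scores. Both methods let a shape stand in for an identity. Consider your plan with that in mind.

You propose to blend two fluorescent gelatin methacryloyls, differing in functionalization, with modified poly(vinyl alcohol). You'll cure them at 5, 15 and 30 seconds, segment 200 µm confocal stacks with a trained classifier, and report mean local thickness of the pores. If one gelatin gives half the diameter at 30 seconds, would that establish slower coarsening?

It wouldn't, because local thickness fits spheres between bright surfaces without asking what those surfaces are. Droplets of matrix caught inside pores are your false objects. Whereas clumps and blobs inflate a score, these crowd the spheres and reduce it, and they can affect one gelatin alone. Your classifier will label them correctly and the error will remain.

Please inspect both gels, particularly at 30 seconds. In copies of the masks, convert fully surrounded matrix islands to pore space. Work in 3D, since real struts resemble islands in single slices. Recompute, and check by measuring wall to wall in stacks with and without droplets. If the gap vanishes, it came from inclusions.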